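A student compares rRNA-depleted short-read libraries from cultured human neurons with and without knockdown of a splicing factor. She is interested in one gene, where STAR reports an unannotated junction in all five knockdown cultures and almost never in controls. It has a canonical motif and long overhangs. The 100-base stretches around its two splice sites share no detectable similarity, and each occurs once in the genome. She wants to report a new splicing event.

**When do such junctions mislead?**
STAR and HISAT2 can invent introns between nearby similar repeats, especially in rRNA-depleted libraries. These can pass motif, overhang and recurrence checks, so they need screening by flank similarity and genomic copy number.

**Could that explain this one?**
No. Its flanks are dissimilar and single-copy, so the aligner has no alternative copy to jump to.

**What should she do next?**
She should proceed normally, comparing the junction's share of reads at that splice site between conditions and confirming the product by RT-PCR.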